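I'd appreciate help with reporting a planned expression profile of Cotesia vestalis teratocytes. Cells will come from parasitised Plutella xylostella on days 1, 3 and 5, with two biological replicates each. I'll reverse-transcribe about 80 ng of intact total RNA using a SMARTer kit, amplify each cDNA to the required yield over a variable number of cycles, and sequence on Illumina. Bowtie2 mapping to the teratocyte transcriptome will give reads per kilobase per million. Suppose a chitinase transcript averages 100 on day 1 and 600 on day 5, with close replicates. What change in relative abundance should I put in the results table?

Let's follow one chitinase message from the teratocyte to the read count. Its cell is first removed from the caterpillar and collected, and it may mount a stress response while it waits. To create this result, though, collection would have to shift chitinase severalfold, reproducibly, and differently on the two days. With ordinary prompt handling that is unlikely. Once the cell is lysed, transcription stops, and the intact RNA argues against appreciable decay afterwards.

Our message is then copied and amplified, and here the variable cycle number deserves a calculation. The transcript has the same length and sequence on both days, so its capture and mapping biases largely cancel in the ratio. What remains is mainly its advantage or disadvantage during the extra cycles. As a rough illustration, if it amplifies 5% better per cycle than the average cDNA and the libraries differ by three cycles, we get a distortion of about 1.16-fold. To manufacture sixfold over those cycles, it would need an advantage of about 1.8-fold per cycle, which is implausible. With 80 ng of RNA, we also start with plenty of copies of a transcript this abundant, so random early losses matter little.

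Finally, our molecule competes with every other transcript for reads. Teratocytes grow greatly and change their secretory output, so the denominator can move. That would matter if we claimed copies per cell, but we are reporting its share of the transcript pool, which is what this measure estimates.

So we enter a sixfold increase in relative abundance from day 1 to day 5, or a log2 fold change of about 2.6. Alongside it we give the means of 100 and 600 reads per kilobase per million and note two biological replicates per day, with the cycle numbers recorded in the methods.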